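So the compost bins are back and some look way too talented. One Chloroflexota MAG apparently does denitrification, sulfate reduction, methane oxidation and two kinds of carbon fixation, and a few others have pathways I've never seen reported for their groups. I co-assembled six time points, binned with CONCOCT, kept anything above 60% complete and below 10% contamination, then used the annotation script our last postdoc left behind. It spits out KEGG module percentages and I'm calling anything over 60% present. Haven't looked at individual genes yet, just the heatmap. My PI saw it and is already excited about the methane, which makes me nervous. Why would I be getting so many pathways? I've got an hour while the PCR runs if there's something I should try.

Most likely, your 60% module cutoff is counting shared enzymes as evidence for specialized pathways. Carbon fixation modules overlap heavily with central metabolism, for example. The script may also accept weak hits, and CONCOCT bins can be mixed despite passing contamination checks.

I'd spend the hour on that one MAG:

1. Check the script's filtering first (10 minutes). Many KOs per protein suggests unfiltered hits. If it reads KofamScan detail output, keep only rows marked with an asterisk. If it runs MicrobeAnnotator, check whether your calls include KOs with no threshold in KOfam's ko_list file, since that tool can accept any hit to those profiles, however weak. Remove those KOs and recalculate, marking modules that depend on them as unassessed, or rescore them later with anvi'o's stray-KO option.

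2. Look for diagnostic genes (25 minutes). Methane oxidation needs pmoCAB or mmoXYZ, and sulfate reduction needs dsrAB, usually with aprAB and sat. For denitrification, check nirK or nirS, norB and nosZ. For carbon fixation, look for markers such as rbcL with prk, aclAB or acsB. If they're missing, drop the claim, and require such markers throughout the heatmap.

3. Inspect contigs carrying any surviving markers (25 minutes). Compare their GC, coverage across the six time points and neighboring genes' taxonomy with the rest of the bin. Mismatches call for GUNC and manual refinement in anvi'o later.

Even a convincing pmoA or mmoX hit needs a phylogenetic tree, since related enzymes oxidize ammonia or other hydrocarbons. Tell your PI today that methane is an unverified automated call.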